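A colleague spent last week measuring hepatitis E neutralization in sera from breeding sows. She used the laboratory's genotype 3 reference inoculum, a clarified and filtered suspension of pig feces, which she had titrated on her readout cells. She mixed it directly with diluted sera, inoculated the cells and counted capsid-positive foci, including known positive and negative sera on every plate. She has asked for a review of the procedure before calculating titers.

The first thing to establish is whether antibodies could reach the capsid. Hepatitis E virus in culture supernatant or blood carries a host membrane that can make positive sera appear inactive. Even an ORF3 knockout remains covered when it comes from PLC/PRF/5 supernatant. Such culture stocks need 1% sodium deoxycholate for 2 hours at 37°C, followed by ultrafiltration.

Her inoculum, however, came from feces. Virus shed by that route has already lost its membrane through exposure to bile, and hers went into the assay without an intervening passage in culture. The capsid was accessible, so mixing it directly with serum was correct. Adding detergent would only bring extra handling and a risk of toxicity.

She can finish in the ordinary way.

1. Confirm from the virus-only wells that the dose was countable and consistent between plates. About 100 focus-forming units per well is a customary target.
2. Check that all samples had the same dilution scheme and incubation, such as fourfold steps and 1 hour at 37°C.
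3. Inspect the monolayers, since fecal material or concentrated serum can damage cells and lower the counts.
4. Accept plates on which the positive serum reduces foci in a dose-dependent manner and the negative serum does not.
5. Calculate percent neutralization as 100 × (1 − mean foci with serum ÷ mean foci without serum).
6. Interpolate the 50% point on a logarithmic dilution scale and report its reciprocal. Samples that never cross that point should be listed as above or below the tested range.

Her procedure needs no additional preparation step. She should name the source of the inoculum in her report and describe the titers as activity against naked virus, which leaves open how well the sows would control enveloped virus in their blood.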